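A hasty reader would dismiss T cells on learning that infected mice can survive almost normally without both major subsets. Yet losing just one subset can lower survival. Nobody knows why, though the remaining cells may become harmful without their counterparts.

Similarly, spectrin stripped of its first domain barely binds a partner in yeast tests. Cut away the next helix too and binding becomes strong, probably because the helix was masking the site.

Both show that a half-dismantled system can perform worse than one dismantled further.

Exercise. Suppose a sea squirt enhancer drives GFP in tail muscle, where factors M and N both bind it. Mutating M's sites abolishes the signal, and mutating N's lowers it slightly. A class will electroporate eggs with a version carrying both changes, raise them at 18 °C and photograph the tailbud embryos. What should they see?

Solution. The M mutant is the half-dismantled system, with N's sites left behind like the helix or the remaining T cells. If N silences the enhancer only when M cannot bind, the muscle will glow again. Predicting darkness assumes that both are activators, which the singles cannot establish. Such rescue occurs in a fly enhancer, but in sea squirts it is only a possibility, so either outcome is open.

Indispensable sites may be restraining a repressor whose own sites seem mildly activating. Leave both factors unlabelled, and run the wild type, both singles and the double in one batch, normalized to a co-electroporated reference. A double clearly brighter than the M mutant indicates that M's sites counter repression through N's. A dark double leaves M a plausible activator, though it could oppose some untested repressor.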